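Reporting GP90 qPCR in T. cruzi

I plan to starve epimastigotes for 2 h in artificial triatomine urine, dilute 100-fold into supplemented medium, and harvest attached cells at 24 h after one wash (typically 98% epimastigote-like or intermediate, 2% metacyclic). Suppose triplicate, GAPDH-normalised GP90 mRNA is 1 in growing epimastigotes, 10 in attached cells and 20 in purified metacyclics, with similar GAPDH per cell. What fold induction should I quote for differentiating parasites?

Quote about 10-fold induction relative to growing epimastigotes, with the variation across your triplicates.

Mature metacyclics in the attached sample might seem a possible source of the signal, but there are too few. With similar GAPDH per cell, each population contributes in proportion to its numbers, so metacyclics supply 0.02 × 20 = 0.4 of the 10 units, or 4%. Subtracting them leaves (10 − 0.4)/0.98, or about 9.8-fold, a correction smaller than ordinary qPCR variation. They would need to make up nearly half the sample to explain the whole rise. Describe the result as GAPDH-normalised GP90 mRNA in attached, differentiating parasites at 24 h.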